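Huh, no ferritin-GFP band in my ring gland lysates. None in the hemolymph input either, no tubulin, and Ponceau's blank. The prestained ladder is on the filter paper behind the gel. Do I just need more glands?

No, your transfer almost certainly ran backwards. The ladder on the filter paper behind the gel means the proteins moved away from the membrane, which also explains the blank Ponceau and missing tubulin. Either the sandwich was assembled or inserted the wrong way round, or the leads were swapped.

Rerun any remaining lysate with the membrane between the gel and the positive electrode. In a typical wet tank, that means black cassette side, sponge, paper, gel, membrane, paper, sponge, with the black side facing the black electrode. On most semi-dry units, the membrane goes underneath the gel. Check the leads at the power supply, and wet PVDF in methanol first.

The protein on the paper isn't realistically recoverable, so if samples are scarce, test the setup with ladder and whole larval lysate. Confirm that the ladder is on the membrane and Ponceau shows lanes before blocking. A second membrane on the other side of the gel is cheap insurance for precious samples.

Keep the same number of glands for now, and include whole ferritin-GFP larvae as a positive control. Ring gland lanes can be faint by Ponceau even after a good transfer, so judge those by tubulin. Only collect more if the positive control works and gland tubulin is still weak.

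If you're testing uptake, absent GFP on a good blot is inconclusive, since ferritin carries few tags for its iron and GFP may hinder entry. In that case, test whether transferrin-depleted hemolymph reduces the red autofluorescence of iron-starved AGBE knockdown glands.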